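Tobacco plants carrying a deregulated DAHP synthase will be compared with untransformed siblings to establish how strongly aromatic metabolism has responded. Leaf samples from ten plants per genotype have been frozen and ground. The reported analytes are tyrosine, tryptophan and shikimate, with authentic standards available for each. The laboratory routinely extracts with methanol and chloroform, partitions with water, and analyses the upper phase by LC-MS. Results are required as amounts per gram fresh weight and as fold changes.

A hasty comparison of raw peak areas would mistake differences in sample weight, recovery and ionisation for genotype effects, so all values will be calibrated and normalised.

The extraction itself needs no change. Plants with deregulated DAHP synthase can accumulate arogenate, which turns into phenylalanine during water partitioning. Measuring either of those compounds would call for pH 10 buffer, an alkaline final extract and chromatographic separation of the pair. Here the analytes are tyrosine, tryptophan and shikimate. The conversion produces none of them, and water suits all three.

1. Weigh 30–40 mg of frozen powder per plant, record the exact mass, and process the genotypes in random order alongside extraction blanks.
2. Extract for an hour on ice in 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline.
3. Centrifuge at 20,000 × g for 5 minutes at 4 °C.
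4. Combine 175 µL of supernatant with 75 µL of chloroform and 135 µL of cold water. Vortex for 5 minutes and centrifuge as before.
5. Freeze-dry a fixed volume of upper phase, up to 250 µL, and resuspend it in 100 µL of 80% methanol.
6. Separate by zwitterionic HILIC, using an acetonitrile/water gradient with 5 mM ammonium acetate and 0.2% acetic acid. Inject a pooled sample regularly to monitor drift.
7. Identify each analyte by mass and by its standard's retention time. Check matrix effects by spiking extracts of both genotypes, and dilute any sample above the calibration range.
8. Calculate concentrations from the standard curves, correct for dilution, aliquots and norvaline recovery, and divide by fresh weight.
9. Compare log-transformed amounts by Welch's t-test, treating each plant as one replicate and applying Holm's correction across the three analytes.

The report will give nmol/g fresh weight and fold changes with 95% confidence intervals.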